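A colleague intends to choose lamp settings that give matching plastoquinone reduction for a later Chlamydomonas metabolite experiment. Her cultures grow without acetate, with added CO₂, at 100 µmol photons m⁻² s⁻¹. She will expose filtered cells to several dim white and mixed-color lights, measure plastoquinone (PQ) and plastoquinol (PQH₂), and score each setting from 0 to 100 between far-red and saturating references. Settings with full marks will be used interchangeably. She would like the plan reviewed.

She should let the scores exceed 100 and test her most reducing lamp against the saturating reference before calling any settings equivalent. In a CO₂-supplemented, photoautotrophic strain on filters, that reference reduces only about half of total PQ, even when DBMIB blocks PQH₂ oxidation. Five minutes of weak white light favoring photosystem II reduces roughly two-thirds. Full marks could therefore conceal different redox states, and she might attribute the later metabolite differences to color alone. Dim mixtures offer no protection, since cells grown at her intensity also overshoot under equal parts 470, 560 and 660 nm light totaling 30 µmol m⁻² s⁻¹.

The revised procedure is as follows.

1. Load glass-fiber filters with 10–15 million cells apiece. From each replicate culture, reserve a pair with identical handling time.
2. Expose one of the pair to white light at 2,000 µmol m⁻² s⁻¹ for 30 seconds to obtain F_red. Expose the other to the most reducing candidate for its intended duration.
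3. Use further filters for the remaining candidates and for F_ox, which takes ten minutes above 700 nm at 50 µmol m⁻² s⁻¹.
4. Without leaving the treatment light, quickly grind each filter in dry ice-cold ethyl acetate.
5. Run HPLC on an untreated aliquot and on one fully reduced with 5 mM NaBH₄. Their PQH₂ ratio gives F = PQH₂/(PQ + PQH₂).
6. Inspect the pairs. A candidate that consistently surpasses its partner shows that the reference does not bound her samples.
7. Compute each score as 100 × (F − F_ox)/(F_red − F_ox). The denominator is near 0.3 and enlarges errors, so a score just over 100 can be ambiguous.

The first remedy worth trying is to tabulate F ahead of the score. It does not single out photoactive PQ, but it allows lamps to be compared without relying on the references. I would approve the plan once the paired test is added and the cap is removed.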